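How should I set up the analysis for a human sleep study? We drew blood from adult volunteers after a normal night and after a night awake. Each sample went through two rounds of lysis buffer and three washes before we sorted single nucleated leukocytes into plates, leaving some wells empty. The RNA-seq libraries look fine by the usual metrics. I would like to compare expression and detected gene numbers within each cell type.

Measure red-cell carryover in every well and put it in your models. Your gate confirms a nucleus, but a small red cell or reticulocyte can travel in the same droplet. The leukocyte gets the well through quality control while globin takes reads from other genes, distorting both your outcomes.

Be prepared for a large minority of wells to be affected, with globin possibly among the most abundant transcripts in some. About 40% is a tentative guide from mouse blood, so establish your own rate.

1. Compute each well's score as the mean of log(normalised counts per million + 1) over HBA1, HBA2 and HBB. Also divide globin counts by total counts.
2. Draw histograms of the score and of each gene. A peak near zero plus higher peaks where the genes rise together suggests co-sorted cells. A uniform background that also appears in your empty wells points to ambient RNA.
3. Place tier boundaries in the troughs of your own histogram, since depth and scaling shift the peaks. Leave the score continuous if it has no troughs.
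4. Keep wells that have a convincing leukocyte identity and enough non-globin reads. Globin alone does not make the sorted cell erythroid, and dropping all positives could sacrifice much of your data.
5. Fit both expression and detected gene number with tier as a covariate alongside sleep condition, accounting for repeated sampling of volunteers.
6. Count the tiers by volunteer, plate and condition to expose confounding. Confirm that clusters do not track tiers and that the sleep effects remain among wells without globin.

Treat the tiers as categories. They might represent zero, one or two red cells, but that is unconfirmed, and differences in maturity could also produce them. How much adjustment helps is also uncertain, so compare your estimates with and without it. Before collecting more, consider piloting a CD235a exclusion gate.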